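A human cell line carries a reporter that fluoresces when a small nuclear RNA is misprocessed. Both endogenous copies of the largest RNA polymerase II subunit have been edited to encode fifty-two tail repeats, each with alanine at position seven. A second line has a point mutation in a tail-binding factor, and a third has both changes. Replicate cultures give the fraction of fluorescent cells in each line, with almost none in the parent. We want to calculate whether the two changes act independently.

The usual approach predicts the double mutant from the singles, and its weakness is that it assumes nothing else was changed. A shortened repeat array breaks that assumption, since lost length is a third mutation that can create synergy within one pathway. Here the tail has fifty-two repeats, the native human number, so the usual derivation holds.

Let the tail substitution make a cell fluoresce with probability a, and the factor mutation with probability b. If they act independently, a double-mutant cell stays dark only by escaping both, which has probability (1 − a)(1 − b). The fluorescent fraction is therefore a + b − ab.

If both disable the same step, the weaker defect adds little to the stronger, giving about max(a, b).

When a is the larger, these predictions differ by b(1 − a), so uncertainty across biological replicates must be well below that gap. Compare the existing double mutant with both values. Agreement with only the first supports independence, and agreement with only the second supports a shared pathway.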